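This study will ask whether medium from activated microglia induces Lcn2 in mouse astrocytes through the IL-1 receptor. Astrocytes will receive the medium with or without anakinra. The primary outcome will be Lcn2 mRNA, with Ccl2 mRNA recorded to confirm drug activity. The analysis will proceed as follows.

Lcn2 itself will determine the anakinra dose. Although astrocytes may differ, in human proximal tubular cultures anakinra can reduce one IL-1β-induced transcript roughly tenfold and spare another, so Ccl2 suppression will not count as adequate blockade.

We will establish Lcn2's dose-response to recombinant IL-1β, then select a fully inducing concentration that also covers exposure from the medium. Nontoxic anakinra doses will be tested against it, alongside vehicle and anakinra alone. An unchanged response to medium will count against receptor involvement only at a dose that brings IL-1β-induced Lcn2 near baseline. Otherwise, we will classify it as unresolved.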